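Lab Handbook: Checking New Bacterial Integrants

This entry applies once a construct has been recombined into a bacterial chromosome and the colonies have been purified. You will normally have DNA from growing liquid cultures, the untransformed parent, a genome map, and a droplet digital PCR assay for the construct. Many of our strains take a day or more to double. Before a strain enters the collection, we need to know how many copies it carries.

1. Pick a single-copy reference within about 10 kb of the construct, outside the homology arms and absent from the vector. Neighbors replicate almost together, whereas one origin-proximal copy can read around 1.5 against a terminus gene.
2. Do this even for the slowest strains. The bias depends on replication time divided by doubling time, and both may be long, so fork speeds from other species cannot rule it out.
3. Duplex the two assays and calculate λ = −ln(negative droplets/total droplets) for each, which allows for multiply occupied droplets. Report λ_construct/λ_neighbor.
4. Measure native site/neighbor in replicate parent cultures at the same growth stage. Expect roughly 1.0–1.2, but let these controls set your limits, since that guidance rests on little evidence.
5. Measure neighbor/distant in parent and integrant if a distant reference is used. Similar elevation in both points to position. Correct each extract with its own value, because harvests may differ.
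6. Test for backbone and extra insertions when construct/neighbor repeatedly exceeds baseline. Confirm structure by whole-locus PCR or sequencing, since a count cannot show arrangement.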